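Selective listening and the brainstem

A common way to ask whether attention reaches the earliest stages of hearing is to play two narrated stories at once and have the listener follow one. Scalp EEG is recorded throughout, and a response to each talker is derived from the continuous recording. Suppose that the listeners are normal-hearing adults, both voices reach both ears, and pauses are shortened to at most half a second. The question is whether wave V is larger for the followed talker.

Two controls are needed before that comparison means anything. The first concerns silence. Even a half-second pause evokes a strong cortical response that depends on attention. Deconvolution spreads it into a slow shift in the temporal response function (TRF), beginning well before zero lag and continuing beneath wave V, where it can pass for a brainstem effect.

Search each talker's separate audio for silences longer than 490 ms. Set the EEG to zero wherever either talker has one, leaving the timing intact, and deconvolve both talkers from that same masked recording.

The second control concerns the stories. Even in passive listeners, two stories from one narrator can give unequal brainstem responses, sometimes nearly twofold apart, so balancing voices is insufficient. Present every passage once attended and once ignored, in counterbalanced order.

Expect attention to change the cortical response without detectably changing wave V, and assess a null result with a Bayes factor. Compare the peaks, taken at 4–9 ms, only after confirming that the two baselines agree at negative lags.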